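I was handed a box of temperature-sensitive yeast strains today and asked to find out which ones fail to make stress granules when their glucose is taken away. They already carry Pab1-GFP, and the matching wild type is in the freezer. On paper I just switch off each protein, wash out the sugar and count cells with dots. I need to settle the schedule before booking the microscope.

My instinct is an hour at 37°C, to be safe. But that much heat can suppress the granules by itself, so everything might look defective. I'll prewarm the medium, allow 10 minutes at 37°C, then starve warm for another 10. That timing isn't widely tested, so first I'll check that shifted wild type keeps its usual starved-minus-fed response. If dots are scarce, I'll cut the heat. Waiting longer without glucose risks catching them as they dissolve. Strains that look normal get another try after an hour at 33°C, and stay undecided until I confirm inactivation.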